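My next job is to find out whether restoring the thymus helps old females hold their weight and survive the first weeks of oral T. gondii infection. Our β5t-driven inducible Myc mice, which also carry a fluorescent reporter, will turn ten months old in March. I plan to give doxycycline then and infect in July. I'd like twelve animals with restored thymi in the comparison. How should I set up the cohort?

Twelve carriers would give me only about four regrown thymi, and pooling them with the rest would dilute the protection. The reporter won't help, since nonresponders label similarly. I'll first use an uninfected pilot to check my response rate and calibrate ultrasound volume against cell counts, taking over 1.5 times mean aged-control cellularity as enlarged. Then I'll induce at least 36. Infection shrinks the thymus within days, so I'll scan and classify beforehand, keeping enlarged carriers, unenlarged carriers, doxycycline-treated aged littermates and young controls apart in the analysis.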